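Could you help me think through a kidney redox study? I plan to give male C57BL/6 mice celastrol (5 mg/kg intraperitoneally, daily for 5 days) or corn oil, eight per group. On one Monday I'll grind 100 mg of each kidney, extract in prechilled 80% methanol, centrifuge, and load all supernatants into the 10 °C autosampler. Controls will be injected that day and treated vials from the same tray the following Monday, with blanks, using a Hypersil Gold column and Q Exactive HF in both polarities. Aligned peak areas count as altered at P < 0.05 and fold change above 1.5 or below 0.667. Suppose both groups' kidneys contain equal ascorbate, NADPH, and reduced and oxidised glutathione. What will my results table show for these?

Let's follow the two sets of vials. They start out equal, but we inject the controls within hours, while the treated extracts spend seven days at 10 °C. Treatment is therefore completely confounded with extract age.

Could the instrument drift over that week? Yes, and without pooled quality controls we couldn't correct it, since blanks only reveal background and carryover. But we'd need a 50% rise or a one-third fall in response to cross your thresholds. Some features might move that much, though for these four compounds we should expect chemistry to dominate.

Methanol stops most enzymes, but we still have dissolved oxygen and traces of kidney iron and copper. Ascorbate oxidises to dehydroascorbate, which breaks down further. NADPH is lost through oxidation and hydration, and reduced glutathione forms disulfides. Over a week, losses exceeding a third are quite plausible. Because oxidised glutathione starts as the much smaller pool, converting even a modest share of the reduced form can multiply it.

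So our table will most likely show ascorbate and NADPH significantly down, perhaps undetectable, and oxidised glutathione significantly up. Reduced glutathione will fall too, although whether it crosses 0.667 is less certain. We'd see a convincing picture of celastrol-induced oxidative stress, produced entirely in the autosampler.

To avoid that, we keep the tissue at −80 °C, extract small batches containing both groups, and inject them interleaved within hours, with pooled controls and labelled standards. For glutathione, we extract a separate portion with N-ethylmaleimide to trap the thiol.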